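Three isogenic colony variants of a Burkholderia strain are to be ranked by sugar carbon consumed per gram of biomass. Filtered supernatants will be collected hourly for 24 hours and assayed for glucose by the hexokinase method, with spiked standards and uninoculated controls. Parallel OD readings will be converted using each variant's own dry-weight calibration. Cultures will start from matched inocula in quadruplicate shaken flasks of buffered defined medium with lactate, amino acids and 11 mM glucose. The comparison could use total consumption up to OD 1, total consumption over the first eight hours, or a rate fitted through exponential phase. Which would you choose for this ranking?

Eight hours would catch variants with different lags or growth rates in different physiological states. An exponential rate avoids that, but gives consumption per gram per hour, so a faster grower could rank higher while using the same sugar to make each gram. Consumption up to OD 1, divided by biomass gained, is closest to your quantity. Your separate dry-weight calibrations handle differences in light scattering, while the spikes and uninoculated flasks cover assay interference and abiotic changes.

All three options, however, treat glucose that has disappeared as carbon consumed. Many Burkholderia oxidise glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate in the medium before being taken up. The hexokinase assay sees neither, so a molecule counts as consumed while all six of its carbons remain in the supernatant. With lactate and amino acids supporting growth, cells could oxidise much of the glucose while taking up little of it.

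I cannot tell whether your strain does this, but being isogenic does not ensure that the variants do it equally. Colony variants often differ in global regulation, and your ranking could end up following glucose dehydrogenase activity. The buffer would mask the acidification, the uninoculated controls contain no enzyme, and quadruplicates would simply reproduce the bias. No choice of time window reliably removes it.

Fortunately, you will already have the samples to settle this. Measure gluconate and 2-ketogluconate in each variant's supernatants bracketing OD 1, for example by an HPLC method that resolves both from glucose. If they are negligible beside the glucose lost, use the hexokinase figures as they stand. If they are appreciable, subtract their molar amounts from the glucose lost before converting to carbon.

I would then rank on total consumption up to OD 1, interpolated between the hourly samples, corrected where necessary and divided by dry weight gained. Report it as net sugar carbon consumed per gram in this medium, since lactate and amino acids also build that biomass.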